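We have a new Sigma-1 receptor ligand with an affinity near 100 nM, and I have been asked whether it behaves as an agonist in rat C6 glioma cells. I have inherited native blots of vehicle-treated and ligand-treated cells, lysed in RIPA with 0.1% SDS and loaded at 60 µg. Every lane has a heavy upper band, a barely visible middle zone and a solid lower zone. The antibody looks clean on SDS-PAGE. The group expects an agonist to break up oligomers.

First I need to know which signal is receptor. I could watch for the heavy upper band to shrink, but with this much RIPA lysate it is probably background. The SDS-PAGE result cannot reassure me, because native samples expose different epitopes. Counting that band would inflate my oligomer estimate and mute any drug effect.

My priority is a native gel with knockout C6 lysate beside wild type. I will keep only the zones that the knockout removes. The expected pattern rests on a single cell line, antibody and buffer, so I need to see it in our cells.

I will load both 25 and 60 µg. The upper band should recede at 25, though that would not establish its identity. I can keep 60 for detecting faint oligomers provided the zones do not merge.

Next I will give live cells 2 µM BD-1047 for three hours. This antagonist should drive signal from the lower zone into the middle. If everything fits, I will call the upper band non-specific, the middle oligomers (O) and the lower protomers (P), possibly including dimers. Until then, those are working labels.

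Each lane then gives me O/(O + P) and P/(O + P). I will not divide by a separate denaturing blot, as the antibody may react differently there.

Now for the ligand. Untreated receptor is already mostly protomer in this buffer, leaving an agonist little to break up. I will find a low antagonist dose that still stabilises oligomers, starting at 0.05 µM, and co-incubate with increasing ligand. I may need a 100- to 1,000-fold excess, meaning 5 to 50 µM. I am looking for a drop relative to antagonist alone, with PRE-084 as my positive control.

High doses of a greasy compound could disturb membranes, so I will confirm agonism functionally. My fractions will reflect extracted receptor, without establishing stoichiometry or its state in living cells.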